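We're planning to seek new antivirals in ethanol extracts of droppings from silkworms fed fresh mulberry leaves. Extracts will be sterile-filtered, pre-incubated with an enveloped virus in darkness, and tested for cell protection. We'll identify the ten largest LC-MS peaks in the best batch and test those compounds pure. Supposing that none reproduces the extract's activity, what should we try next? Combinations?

Best answer: With droppings, most people would worry about bacteria growing in the assay, but your sterile filtration deals with that. I'd look at the decision to choose candidates by peak size. Abundance is a poor guide to contribution when potencies differ by orders of magnitude, and the substance responsible may sit far down the list.

Your material is digested green leaf, so I'd suspect pheophorbide A, which forms when chlorophyll breaks down. In leaf extracts, as little as 0.1% can explain the entire protection against an enveloped virus, even when incubation is dark. A top-ten list could easily miss it, leaving you to infer synergy and test dozens of pointless combinations. The effect isn't consistent across labs, and droppings aren't leaves, so treat this as a hypothesis to check.

Measure the pigment in every batch by HPLC at 650 nm, calibrated with authentic material. Then titrate the pure compound with your own virus, cells and lighting, in three independent runs with plenty of points on the steep part. Extract dose multiplied by pigment fraction tells you where each sample falls on that curve. Compare predicted and observed protection at non-toxic doses, diluting if the prediction is close to 100%, since saturation would conceal a second active.

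If they match within error, you have no evidence of anything further in that batch. Put your effort into strongly protective batches that significantly exceed the prediction, and repeat the comparison on their fractions before choosing more peaks.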